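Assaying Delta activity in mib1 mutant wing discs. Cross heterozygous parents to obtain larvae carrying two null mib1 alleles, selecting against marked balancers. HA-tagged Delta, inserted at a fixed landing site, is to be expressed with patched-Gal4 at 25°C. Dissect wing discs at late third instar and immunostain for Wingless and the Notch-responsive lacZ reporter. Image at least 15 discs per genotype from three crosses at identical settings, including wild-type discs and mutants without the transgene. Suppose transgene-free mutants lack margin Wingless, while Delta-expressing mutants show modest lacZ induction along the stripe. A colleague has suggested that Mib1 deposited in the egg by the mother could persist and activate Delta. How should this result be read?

Your reporter responds to Notch activation, so the question is what else could produce that along the patched stripe. For maternal Mib1 to do it, a useful amount would have to survive about five days while the wing primordium grows from a few dozen cells to tens of thousands. That is roughly a thousandfold dilution before any degradation. Your transgene-free mutants also lack margin Wingless, showing that any remainder cannot support normal signalling. Wingless needs more Notch activity than a sensitive reporter does, and excess Delta might exploit a trace of ligase, so that control isn't absolute. Together with the dilution, though, it makes your colleague's explanation very unlikely.

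Neuralized is another ligase that can activate Delta, but in the wing disc it is largely confined to sensory precursors. It could explain isolated patches of signal, but hardly induction running along the stripe. Similarly, background reporter activity would also appear in your transgene-free mutants. If Delta were wholly dependent on Mib1, you would expect the expressing discs to show no added stripe above that background.

I would read the result as showing that overexpressed Delta can activate Notch weakly without Mib1. The modest induction fits Mib1 being needed for full activity, and the missing margin Wingless shows that endogenous ligands cannot do their normal job without it. You don't need germline clones to support that reading, although it does not by itself show that the signalling is independent of all ubiquitination.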